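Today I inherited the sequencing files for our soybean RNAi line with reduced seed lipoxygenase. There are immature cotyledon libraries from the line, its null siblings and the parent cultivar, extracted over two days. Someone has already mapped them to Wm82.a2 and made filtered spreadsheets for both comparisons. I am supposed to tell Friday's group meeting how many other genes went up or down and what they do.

If I just count spreadsheet rows, I may present leftover rRNA as gene regulation. Dozens of Wm82.a2 entries are really ribosomal DNA, and they could fill a quarter to a third of one direction if the line's preparations carried a different amount. The filtering gives me no protection, since such signals can be strong and reproducible. Agreement between comparisons does not help either, because both use the same RNAi libraries.

My first job is therefore a sequence search against nuclear and organellar rRNAs. I will mark transcripts with around 90% identity over 100 bases and read the marginal alignments myself, as that cutoff has not been benchmarked. Ribosomal protein genes get their own category and stay in.

Next I will rerun normalization and testing without the marked models. My slide will show up and down totals before and after, with functions assigned only afterward.

I also want each library's rRNA read fraction plotted by genotype and extraction day. Any surviving hit that follows it within a genotype needs another look. I cannot call an rRNA difference biological without assaying unselected RNA.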